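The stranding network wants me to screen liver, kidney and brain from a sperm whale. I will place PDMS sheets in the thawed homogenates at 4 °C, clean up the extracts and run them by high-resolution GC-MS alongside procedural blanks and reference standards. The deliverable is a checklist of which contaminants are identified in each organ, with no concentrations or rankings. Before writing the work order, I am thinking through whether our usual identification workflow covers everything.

Sheets lying in homogenate absorb some lipid, and that lipid brings extra contaminant into the extract. This becomes a problem when the extracted amount is converted to a polymer concentration or compared between organs. Sheets gain about half as much weight in marine mammal brain as in kidney, so for a quantitative job I would weigh each one before and after exposure and check that the gain was lipid.

Here I only have to name compounds. Anything carried in by lipid came from the same organ as the material dissolved in the silicone, so it belongs on that organ's checklist either way. A correction would merely rescale an amount that I am not reporting. It would not change a retention time, a spectrum or an identity.

The ordinary requirements are enough. I'll clean up the extracts, match retention times and spectra to the standards, and require signals clearly above the procedural blanks. Compounds that fall short will be listed as not detected. I'll write the order for the usual workflow, without extra weighings or a lipid correction.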